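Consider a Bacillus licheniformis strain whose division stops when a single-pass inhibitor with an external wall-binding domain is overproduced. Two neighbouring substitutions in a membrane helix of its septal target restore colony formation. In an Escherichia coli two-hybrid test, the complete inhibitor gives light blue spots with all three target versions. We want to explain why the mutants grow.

Septal recruitment requires a contact that works in native cells. Reporter colour requires only enough association between overexpressed proteins, possibly through other contacts. A helix substitution can therefore abolish recruitment yet spare the colour, although the actual reason remains unproven.

It follows that recruitment needs observing directly. In native-locus mutants and wild type, count the fraction of independently marked rings carrying intact, equally abundant fluorescent inhibitor. Then isolate the recruiting contact by repeating the two-hybrid test with only a stable segment that localizes alone. If both measures fall, favour impaired recruitment over hyperactivation.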